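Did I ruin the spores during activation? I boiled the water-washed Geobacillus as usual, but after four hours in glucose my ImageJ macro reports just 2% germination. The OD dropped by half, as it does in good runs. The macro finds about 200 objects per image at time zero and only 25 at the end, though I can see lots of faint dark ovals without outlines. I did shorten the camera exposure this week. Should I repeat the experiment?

Your spores are almost certainly fine. The OD halved as usual, and those faint dark ovals are what germinated spores look like. The shorter exposure has probably made them too dim for the macro's threshold, so it counts mainly the remaining bright ones. Going from 200 objects to 25 would suggest nearly 90% germination, assuming similar numbers per field, though I wouldn't report that figure.

Before repeating anything, count about 200 spores by hand across several of your existing endpoint images, using Cell Counter with the display contrast turned up. Score them as bright or dark, and do the same for time zero and any no-germinant control. If the dark ones are clear enough to count, the run is usable.

Then adjust the macro on copies of the images. Flatten the background, detect bright and dark spores with separate thresholds, and check the outlines against your manual counts. Have it flag any large fall in total objects, which will catch this problem next time, and recheck anything else imaged this week.

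You only need to repeat if the ovals are too faint to score and you need a microscopy percentage. In that case, restore the old exposure and test it on a mixture of dormant and germinated spores first, keeping your activation as it is.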